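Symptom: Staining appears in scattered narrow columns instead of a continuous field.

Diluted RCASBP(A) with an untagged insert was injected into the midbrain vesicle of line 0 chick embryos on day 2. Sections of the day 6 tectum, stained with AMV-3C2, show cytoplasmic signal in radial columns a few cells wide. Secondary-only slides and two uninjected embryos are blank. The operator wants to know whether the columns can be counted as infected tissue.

Columns like these arise when a dilute inoculum infects scattered progenitors, whose daughters inherit the provirus and stack radially. The virus also spreads to dividing neighbors, so a column need not be a single clone.

In ordinary flocks, including specific pathogen free ones, endogenous proviruses can produce similar columns of Gag. That expression varies between embryos, so a couple of blank controls would settle little, and infection would have to be mapped by the vector's subgroup-specific envelope.

These embryos, however, are line 0, which lacks those endogenous loci. The p19 recognized by AMV-3C2 can therefore be attributed to the vector, and the blank controls adequately address ordinary staining background.

Action: Count the columns as infected and continue with the same antibody. Set the imaging threshold from the uninjected sections, apply it throughout, and outline the positive regions. No envelope antiserum or gp85 probe is needed. Check expression of the insert separately before assigning it a phenotype. For broader coverage next time, inject a less dilute stock or inject earlier.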